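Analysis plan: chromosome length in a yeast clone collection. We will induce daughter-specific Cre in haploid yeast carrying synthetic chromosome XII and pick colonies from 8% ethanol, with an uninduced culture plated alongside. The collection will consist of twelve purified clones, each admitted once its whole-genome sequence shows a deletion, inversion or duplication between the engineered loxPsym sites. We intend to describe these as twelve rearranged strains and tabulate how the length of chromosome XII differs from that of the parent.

A report written straight from the plates would overstate the number of rearranged strains. When Cre-driven shuffling of loxPsym sites, known as SCRaMbLE, is followed by 8% ethanol selection in synthetic XII haploids, many survivors have no detectable rearrangement, even with an empty uninduced plate. That error arises when growth is the evidence for a changed chromosome.

Admission to this collection depends on sequence, so an unchanged survivor cannot enter the table, whatever allowed it to grow. A selectable reporter of Cre activity would add no evidence about these twelve clones and will not be built.

For each clone, we will list the events and their coordinates from the existing sequence data. Net length change will be the bases gained through duplication minus the bases deleted, with inversions contributing zero. The table will describe the structures in this collection, which requires no estimate of yield among survivors and no claim about the cause of tolerance. We will report all twelve as rearranged and proceed with the tabulation.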